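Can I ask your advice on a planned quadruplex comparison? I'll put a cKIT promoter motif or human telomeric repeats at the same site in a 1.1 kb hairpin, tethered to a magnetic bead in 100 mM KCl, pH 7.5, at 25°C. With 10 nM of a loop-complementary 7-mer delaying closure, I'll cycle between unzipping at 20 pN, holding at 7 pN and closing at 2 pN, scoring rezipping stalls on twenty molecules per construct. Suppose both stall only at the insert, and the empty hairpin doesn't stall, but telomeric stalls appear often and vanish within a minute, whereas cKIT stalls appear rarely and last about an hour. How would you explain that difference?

Let's draw the cycle. At 20 pN we open the hairpin, and at 7 pN the oligonucleotide briefly holds it open, giving the G-rich strand time to fold under low tension. When the fork rezips, it stalls at any folded structure. That gives us two separate measurements: how often a new stall appears reports folding, and how long it recurs over successive cycles reports unfolding.

Could we be counting stray oligonucleotide binding or ordinary misfolding? The empty hairpin has the same loop and flanks and sees the same 7-mer, yet it doesn't stall, so any artefact would have to belong to the inserts. A bound 7-mer leaves in seconds or less, and a small mispaired hairpin should be pulled apart at 20 pN. Neither could plausibly return at one position for an hour. The brief telomeric stalls are less decisive alone, but those repeats readily form quadruplexes in 100 mM potassium and offer little conventional self-pairing. Substituting lithium would confirm the assignment, though we have little reason to doubt it.

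We should also ask whether cycling shortens the lifetimes. It may, since the folds experience both tension and competition from the complementary strand. However, both constructs get the same treatment, and the gap is sixtyfold or more. We should quote the lifetimes as applying to this protocol, with the telomeric value only approximate if it approaches one cycle.

So we explain the difference by folding and unfolding kinetics. The telomeric quadruplex forms readily and comes apart readily, whereas cKIT crosses a higher barrier to reach its detectable fold and then faces a high barrier to leaving it. Rare formation doesn't imply low stability, because occupancy depends on both rates. We can estimate the folding rate as new stalls divided by the time spent open and unfolded at 7 pN, and the unfolding rate as the reciprocal of mean persistence.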